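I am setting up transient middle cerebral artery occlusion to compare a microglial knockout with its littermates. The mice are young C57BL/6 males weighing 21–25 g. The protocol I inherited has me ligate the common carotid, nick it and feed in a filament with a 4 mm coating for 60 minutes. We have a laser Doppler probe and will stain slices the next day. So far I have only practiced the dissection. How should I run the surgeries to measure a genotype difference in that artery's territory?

Change the protocol so that the common carotid stays open. Roughly half of C57BL/6 mice have no basilar connection to the posterior cerebral artery (PCA). Closing their carotid, even briefly for the occlusion, can infarct the hippocampus and thalamus and about double the lesion, which could swamp a genotype effect.

Two other changes must accompany this. Shorten the coating, because 4 mm can cover the PCA's origin even with an open carotid. Also tie the pterygopalatine artery, whose collateral flow otherwise leaves ischemia shallow and variable. Allow an extra 10–15 minutes, and use your approved anesthesia and analgesia.

1. Loop a suture around the hyoid tip where the stylohyoid attaches, and draw it gently rostrally.
2. Ligate and cut the occipital artery. Retract the posterior digastric belly laterally to expose the pterygopalatine artery while avoiding nearby nerves.
3. Put two distal ligatures on the external carotid and cut between them.
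4. Tie the pterygopalatine artery with a releasable knot.
5. Tension the stump sutures to control bleeding, and introduce a 0.23 mm filament with a 1.5 mm coating.
6. Advance until the Doppler signal plunges, then secure the filament at the stump. Leave both the common and internal carotids free of ties and clips.
7. At 60 minutes, remove the filament, close the stump and undo the pterygopalatine knot.

Flow should fall by more than 80%. If it does not, recheck the filament position and the knot. At 24 hours, express the edema-corrected infarct as 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume. Expect about a quarter of the hemisphere.

The supporting evidence is thin, and other laboratories report mixed results, so run a pilot and set group sizes from it. Examine posterior slices, since your probe cannot exclude PCA ischemia. Hippocampal or thalamic infarcts should send you back to coating length and carotid patency. Revalidate for females or other strains, sizes or durations.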